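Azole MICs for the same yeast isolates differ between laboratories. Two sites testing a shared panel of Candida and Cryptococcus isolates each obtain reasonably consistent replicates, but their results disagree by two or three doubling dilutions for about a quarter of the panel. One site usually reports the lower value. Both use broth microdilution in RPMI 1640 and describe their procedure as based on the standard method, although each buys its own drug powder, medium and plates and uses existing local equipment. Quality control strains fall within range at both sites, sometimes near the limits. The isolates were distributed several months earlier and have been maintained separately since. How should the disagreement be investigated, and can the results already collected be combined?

The likeliest cause is endpoint reading, especially of isolates that trail in azoles. That would explain a consistent bias affecting only part of the panel, and QC strains can miss it because their endpoints are usually clean. Don't pool the MICs yet.

Investigate in this order:

1. Exchange plate photographs or raw absorbances and reread them blind, using about 50% inhibition relative to the growth control. If the gap closes, agree on a reading rule. Discordant Candida isolates that rise sharply between 24 and 48 hours suggest trailing.
2. Compare the actual bench protocols, since "standard" may mean CLSI or EUCAST. CLSI uses 0.2% glucose, round wells, 0.5 to 2.5 × 10³ cells/mL and visual reading. EUCAST uses 2% glucose, flat wells, about 100 times more inoculum and a reader. Align the method and reading times (under CLSI, usually 24 hours for Candida and 72 for Cryptococcus), and check colony counts, pH 7.0 with 0.165 M MOPS, 35°C incubation in ambient air and evaporation. If the discordant isolates are mostly Cryptococcus, ask whether the site with lower values uses a CO2 incubator, since 5% CO2 can make C. neoformans more susceptible to triazoles while QC strains stay in range. If it does, run paired plates in air and CO2 at 35°C to check, and report the air values.
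3. Check drug potency correction, solubility, storage and plate type, since lipophilic azoles can precipitate or bind to plastic. QC values consistently at opposite limits point toward materials or method.
4. Consider isolate drift or mix-ups, particularly after serial subculture, as Cryptococcus can gain or lose azole heteroresistance. Check purity and identity, and return to the earliest frozen stocks.

The decisive experiment is a swap of about six discordant isolates, two concordant ones and the QC strains. Each site tests both sites' cultures on both sites' plates, ideally on three days. The difference will follow the culture, the plates or the testing laboratory. Aim for at least 90% agreement within two dilutions with no consistent bias, and use a reference laboratory if it remains unresolved.

Existing results can be reported by site, with disagreements in susceptibility category flagged. Combine them only if uniform rereading removes the bias, and otherwise retest. Averaging or applying a blanket correction would hide an isolate-specific effect.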